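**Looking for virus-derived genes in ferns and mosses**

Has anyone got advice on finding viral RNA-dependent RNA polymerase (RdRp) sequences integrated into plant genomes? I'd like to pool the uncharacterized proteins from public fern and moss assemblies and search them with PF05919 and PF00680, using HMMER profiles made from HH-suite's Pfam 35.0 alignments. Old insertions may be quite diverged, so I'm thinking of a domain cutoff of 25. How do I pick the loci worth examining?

Give every hit two scores, one against an RdRp profile and one against a reverse transcriptase (RT) profile, and pursue it only when the RdRp score is greater. In a broad search of unknown proteins at 25, the profiles you describe bring back more RT-like proteins than anything else. Taking them at face value can exaggerate your viral list around tenfold, and plant genomes have plenty of RTs to offer.

You can get both profiles from the alignments you already have. Run a phylogeny on each, then look for the cluster containing named RdRps and the cluster containing maturases or group II intron proteins. Extract those groups separately and run hmmbuild on each.

The approach has a history of practical use, with no accounting so far of how many real RdRps get thrown out. Once you have applied it, check the remaining proteins with BLAST and PalmScan. Drop any that match an RT strongly, including retrotransposon RTs, or that show an RT-like core. Then examine the flanking DNA of the loci left over for evidence of integration.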